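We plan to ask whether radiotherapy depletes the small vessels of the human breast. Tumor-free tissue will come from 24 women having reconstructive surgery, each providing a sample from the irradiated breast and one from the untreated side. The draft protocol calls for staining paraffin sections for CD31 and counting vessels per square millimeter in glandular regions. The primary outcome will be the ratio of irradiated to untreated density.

A vessel enters a density estimate only when its wall stains strongly enough to be seen. Normal breast lobules have a CD36-rich capillary endothelium that can show no detectable CD31 or von Willebrand factor in sections. The untreated baseline could therefore read too low. If irradiation changes the share of capillaries that stain this way, CD31 alone will also misstate the loss.

**Assay check.** Laboratories get different results on this point, so we will first co-stain a few sections from each side for CD36, laminin and CD31, under routine and more sensitive CD31 conditions. If, as is likely, many of these capillaries carry a little CD31, the sensitive stain may recover them. Thresholds will come from controls without primary antibody.

**Vessel definition.** A CD36-only structure will qualify when it has a laminin sheath plus a lumen, single-file red cells or continuity with a CD31-positive vessel. We will exclude adipocytes by shape and use vimentin to exclude CD31-positive plasma cells. Each vessel will count once, together with its pericytes. If pericytes contribute some of the CD36 signal, a tally of cells would overstate the vessels missed.

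**Sampling and calculation.** Stroma inside and between lobules will be scored separately. For each side, we will calculate m as CD36-only vessels divided by all validated vessels. Provided the two markers together find every vessel, CD31 alone multiplies the true ratio by (1 − m irradiated) / (1 − m untreated). We will report the CD36-only, CD31-only and double-positive shares beside total density.

**Decision.** If either CD31 condition finds nearly all validated capillaries on both sides, we will use that condition for all 24 pairs. Otherwise, our first choice for the primary outcome will be the count of validated vessels carrying either marker.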